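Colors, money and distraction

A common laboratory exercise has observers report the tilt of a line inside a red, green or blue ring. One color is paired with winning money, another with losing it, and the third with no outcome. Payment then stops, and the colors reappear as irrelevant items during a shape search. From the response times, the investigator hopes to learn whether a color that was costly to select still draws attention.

Selection is costly only when a hit pays less than a miss. Fining misses more heavily therefore reinforces attention to the loss color. Instead, give zero for all errors and timeouts. Let loss hits yield −10¢ on 80% of occasions and +10¢ on the rest, with the opposite for gain and nothing for neutral. Observers generally continue responding. Because loss accuracy dips, equalize learning opportunities by always presenting whichever color has the fewest hits. Lastly, ask observers what governed their earnings. Loss capture concentrated among those who mention color suggests intentional withholding.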